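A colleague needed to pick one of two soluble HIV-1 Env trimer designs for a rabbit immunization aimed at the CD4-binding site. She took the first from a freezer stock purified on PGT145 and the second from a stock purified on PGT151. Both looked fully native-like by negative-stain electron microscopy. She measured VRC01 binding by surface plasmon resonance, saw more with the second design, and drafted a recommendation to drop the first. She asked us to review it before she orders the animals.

The two designs came off different antibody columns, so design and purification are confounded. A column selects whole molecules, including their distant glycans, and can shift binding far outside its footprint even among native-like trimers. PGT145 selection can lower CD4-site and V3-glycan binding relative to PGT151 or 2G12, which could explain her ranking, although that direction rests on one genotype. Before dropping either design, she should split one harvest of each across all three columns, apply identical size exclusion, and compare VRC01 binding column by column at matched trimer capture levels.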